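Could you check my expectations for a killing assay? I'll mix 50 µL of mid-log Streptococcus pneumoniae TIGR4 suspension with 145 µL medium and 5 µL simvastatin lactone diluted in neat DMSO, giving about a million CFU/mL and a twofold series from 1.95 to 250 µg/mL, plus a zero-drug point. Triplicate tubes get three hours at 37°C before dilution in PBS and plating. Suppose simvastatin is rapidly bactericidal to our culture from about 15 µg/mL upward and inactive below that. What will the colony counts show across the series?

Each drug tube receives 5 µL of DMSO in 200 µL, so the solvent stays at 2.5% throughout. Give the zero-drug tube the same 5 µL and any direct solvent effect is matched. Pneumococci generally tolerate that level for three hours, perhaps with slightly slower growth, whereas obscuring your result would take a loss of several logs. An interaction between DMSO and simvastatin would not cancel against the control, but at this level it is more likely to nudge the threshold than to create the killing, and you are supposing that the drug is bactericidal in its own right.

The dissolved fraction also differs between tubes, because the lactone is poorly soluble and may precipitate at the upper doses. That should make exposure level off. For counts to rebound, dissolved drug would have to fall below what the 15.6 µg/mL tube supplies, and do so before rapid killing had occurred, which is unlikely.

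Finally, only treated samples carry drug onto the plates. Even 100 µL of a tenfold dilution from the top tube contains just 2.5 µg, or roughly 0.1 µg/mL once dispersed through the agar. That is far below the active level, so carryover should not mislead you if you dilute and plate promptly.

Expect a sharp step. The zero, 1.95, 3.9 and 7.8 µg/mL tubes should have similar counts, at or above the inoculum and roughly ten million CFU/mL or more if the medium supports good growth. Counts should drop by orders of magnitude at 15.6 µg/mL, although that tube may show partial killing because it sits so near the threshold. From 31.25 through 250 µg/mL, expect few or no colonies, with empty plates reported as below your detection limit.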